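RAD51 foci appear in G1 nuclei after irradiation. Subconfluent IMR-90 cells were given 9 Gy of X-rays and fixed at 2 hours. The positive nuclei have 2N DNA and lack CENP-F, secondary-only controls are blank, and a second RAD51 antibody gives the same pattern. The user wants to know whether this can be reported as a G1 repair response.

**Possible cause:** The staining and phase calls may both be correct, yet the damage may predate the last division. Cells irradiated in G2 or mitosis can reach G1 within 2 hours, and a short EdU label will not mark them.

**Test:**

1. Set up sham and irradiated cultures, each with vehicle or 50 ng/mL nocodazole. Treat continuously from 1 hour before irradiation to fixation.
2. Verify that drug-treated shams accumulate mitoses without anaphases or telophases, and that irradiated S/G2 cells still make foci in the drug.
3. Remove S-phase cells using continuous EdU. Omit mitotic and 4N cells, since those slipping out of arrest can mimic G1.
4. Score roughly 200 G1 nuclei per set in three experiments, subtracting the corresponding shams.

**Interpretation:** Loss of the response suggests carry-over, persistence supports recruitment in G1, and a partial fall suggests both. This test infers division indirectly. Live tracking can confirm it and is preferable for long recoveries, because prolonged arrest causes damage. Until tested, describe the cells only as "G1 at fixation."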